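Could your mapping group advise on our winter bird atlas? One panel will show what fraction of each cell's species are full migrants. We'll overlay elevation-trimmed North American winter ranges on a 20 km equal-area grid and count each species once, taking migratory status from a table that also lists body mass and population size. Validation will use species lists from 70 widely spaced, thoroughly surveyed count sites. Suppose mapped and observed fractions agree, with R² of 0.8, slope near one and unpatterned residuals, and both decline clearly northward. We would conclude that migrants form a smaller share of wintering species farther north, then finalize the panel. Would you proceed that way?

A range overlay records where a species could be found in winter, while a site list records where someone found it. Ranges fill in unsuitable habitat, so at 20 km they will probably overstate richness even after elevation trimming. For a fraction, though, that matters only if migrants and other species are overstated unequally.

Could they be? Migrants might have more loosely drawn winter limits, or depend on patchy wetlands that freeze in the north. That could distort the mapped gradient. But the site lists do not inherit the filled-in ranges, so a substantial distortion should appear as a slope away from one or as residuals that change with latitude. Under your supposition neither occurs, and the field data show the decline independently.

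The lists have their own weakness, since small or scarce birds are easier to miss, and northern observers have shorter days. To manufacture this result, however, surveys would have to miss progressively more migrants northward while the maps erred in the same direction by nearly the same amount. Maps and counts may draw on some common observations, but thorough surveys make such a large shared error unlikely. Wide spacing also makes it hard for one unusual district to drive all 70 sites.

Do body mass and population size need to enter? Northern and southern communities may well differ in both, but each species counts once on either side of the comparison. A huge flock contributes no more than a few birds. Weighting by those columns would estimate the share of individuals or biomass, which your panel does not claim to show.

Northern cells also hold fewer species, so each one moves the fraction further. That adds scatter without itself pushing the fraction downward. An R² of 0.8 leaves room for error in individual cells while supporting a continental pattern, and your conclusion describes that pattern without assigning a cause.

Given those validation results, I would conclude that migrants form a smaller share of wintering species farther north and finalize the panel as planned.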